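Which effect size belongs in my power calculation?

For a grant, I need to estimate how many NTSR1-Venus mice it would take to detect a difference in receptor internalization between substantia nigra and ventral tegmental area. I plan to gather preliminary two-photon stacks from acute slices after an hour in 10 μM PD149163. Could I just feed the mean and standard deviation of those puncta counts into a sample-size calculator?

Base the calculation on gains in puncta. Midbrain slices have NTSR1-Venus puncta before they see agonist, so final counts mix the starting pool with the response. You could end up powering the grant for a regional difference unrelated to the drug.

Image each slice before and after dosing, subtract, and average the gains by region within each mouse. Take the difference between regions for each animal. If s is the standard deviation of those differences and d is the smallest difference worth detecting, you need roughly n = 7.85 × (s/d)² mice for 80% power at a two-sided 5% level. Use a paired t-test calculator to refine small values.

Settle slice recovery first, since it may affect s. Try 1 μM SR48692 until imaging. Your agonist still works clearly after this antagonist, but baseline puncta remain and superiority to standard recovery is unproven. Compare both blind within animals. Choose pretreatment if it consistently raises gains, or lowers baselines without slowing or shrinking gains, and standard recovery otherwise. Then calculate n from the chosen condition.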